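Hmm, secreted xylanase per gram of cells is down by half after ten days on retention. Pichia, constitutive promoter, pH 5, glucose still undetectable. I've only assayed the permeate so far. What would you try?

My best bet is that production has fallen with growth rate, which is usual for constitutive promoters such as GAP. After ten days, most of the glucose goes to maintenance, so a halving wouldn't surprise me. Before changing anything, though, spin down a broth sample and assay its supernatant alongside permeate taken at the same time, because a fouled membrane can hold back enzyme even when its pores are nominally far larger.

If the supernatant is clearly more active, the filter is responsible for at least part of the drop. Backflush or replace it, lower the flux, and cut back antifoam, a common foulant. Include the enzyme accumulating in the vessel when you recalculate productivity, since the cells may be doing fine.

If the two agree, calculate units per gram of viable cells per hour, using propidium iodide to exclude dead cells, and plot that against growth rate. Check the total units per day as well. If that is steady while biomass has doubled, you are getting the same enzyme from the same glucose. To test growth dependence, raise the glucose feed by about half for two days, keeping oxygen adequate. A prompt recovery supports it, and the lasting fix is a bleed that holds growth at about 0.005 to 0.01/h.

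Proteolysis comes next, especially if viability has slipped. Incubate cell-free supernatant for 24 to 48 hours at reactor temperature, with and without PMSF and pepstatin, against a frozen aliquot. Loss that the inhibitors prevent points to proteases, so try 25 °C and pH 5.5 to 6, or a pep4 host later. Loss in both tubes suggests the enzyme itself is unstable under those conditions.

If none of this explains it, compare a few reactor isolates with your frozen stock in shake flasks, and restart with a shorter chemostat phase if they produce less. Should you need high output at almost zero growth, I'd try a promoter induced by glucose limitation, such as GTH1.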